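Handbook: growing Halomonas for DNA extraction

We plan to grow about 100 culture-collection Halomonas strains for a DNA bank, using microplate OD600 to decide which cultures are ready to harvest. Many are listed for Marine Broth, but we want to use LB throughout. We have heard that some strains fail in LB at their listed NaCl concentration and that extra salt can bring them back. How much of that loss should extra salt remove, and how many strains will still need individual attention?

Extra salt removes much of the loss. At the listed concentrations, expect about 20 of your 100 strains to fail, mostly Marine Broth strains listed at 5% NaCl or less. Raising NaCl alone to 8% recovers about three quarters of those low-salt failures. With 2% as a fallback, expect only about five of the 100 to be left over.

1. Make LB with 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, including any salt in the powder. Use it even for strains listed at low salt. This step matters most, because copying their listings makes usable strains seem to need special nutrients.
2. Incubate at 28 °C or 37 °C, whichever keeps the strain closer to its recommended temperature.
3. Preculture in this LB, and inoculate the original medium too, so that a dead stock can be recognised. Either frozen stock or growing cells will serve.
4. Give frozen inocula 14 days before recording failure, because about a fifth of strains show nothing overnight.
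5. Retry poor or absent growers with 20 g total NaCl per litre. The 8% medium suits about four fifths of strains, while the two levels together cover roughly 95%.
6. Subculture in the successful medium at OD600 0.05, read against a matching blank, to confirm that growth persists. Record base medium and NaCl together, since a salt level that works in one base may fail in another.
7. Check the remainder using washed cells from one growing Marine Broth culture per strain, because they may simply revive poorly in LB. Inoculate Marine Broth and LB at listed, 2% and 8% NaCl, and follow for up to 14 days.
8. Adopt any LB that works. Otherwise keep Marine Broth and test sea salts, magnesium and pH separately, recording a component as required only if adding it restores growth.

Plan the bank around 8% LB with a 2% fallback, and reserve Marine Broth for controls and a handful of exceptions.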